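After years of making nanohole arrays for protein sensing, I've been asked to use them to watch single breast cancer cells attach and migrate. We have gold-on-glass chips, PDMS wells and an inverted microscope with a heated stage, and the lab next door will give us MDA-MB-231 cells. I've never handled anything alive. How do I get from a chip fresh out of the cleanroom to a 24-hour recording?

Coat the chip with fibronectin, seed sparsely, and keep it warm, humid and at the right pH. Ask your neighbours to supply cells in suspension and teach you in their hood, and arrange biosafety approval, as human lines are usually handled at level 2.

1. Plasma-clean the chip and attach the PDMS well. Check for leaks, soak in 70% ethanol for 20 minutes, then rinse three times with sterile water in the hood.
2. Coat with 10 µg/mL fibronectin in PBS for an hour at 37 °C. Rinse with PBS and keep it wet.
3. Prepare warm, phenol-red-free L-15 medium with 10% fetal bovine serum and penicillin-streptomycin. It suits these cells and needs no CO2. If you can borrow a 5% CO2 stage incubator, use their usual medium instead.
4. Warm the microscope for two hours and measure the temperature in a dummy well, aiming for 37 °C. Heated stages often run cool at the sample.
5. Fill the well at least 3 mm deep and take your baseline in complete medium for 30 minutes, since serum adsorption shifts the resonance.
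6. Add about 3,000 to 5,000 cells per cm², which keeps them separate. Cover the well and enclose it with a water reservoir, or overlay embryo-grade mineral oil, because evaporation harms cells and mimics a signal.
7. Image at 10x or 20x every two minutes for two hours, then every ten. Use autofocus, shutter the lamp between frames, and include a cell-free reference area.

Expect attachment within an hour, spreading over two to four hours, and crawling thereafter. The plasmonic signal shows only the cell's underside, so take ordinary images too.

Seed coated glass alongside, on the stage and in their incubator. If cells stay round only on gold, suspect the coating or fabrication residue. If both stage samples suffer, check temperature, evaporation and light. Above all, do an overnight run without cells first to catch leaks and drift.

If attachment and signal stay weak after those checks, try coating with polyethyleneimine, whose positive charge can hold more of the cell near the gold. Use 100 µg/mL for two hours at 37 °C, then wash twice with sterile water, as the free polymer is toxic. Its benefit varies between labs and it may alter migration, so check signal, cell health and speed against fibronectin before switching.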